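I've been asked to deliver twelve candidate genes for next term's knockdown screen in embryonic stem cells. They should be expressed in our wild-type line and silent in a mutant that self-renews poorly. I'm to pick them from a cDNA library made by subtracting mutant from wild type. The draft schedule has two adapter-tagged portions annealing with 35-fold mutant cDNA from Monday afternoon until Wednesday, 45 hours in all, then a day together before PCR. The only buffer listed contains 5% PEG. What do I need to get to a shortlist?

My shortlist depends on having clones, and the draft won't produce any. When embryonic stem cell cDNA stays in 5% PEG throughout, a first hybridization of more than about 18 hours yields no amplifiable library. I can't treat the extra time as merely trading clone numbers for purity. Most likely it leaves too few unpaired strands to make molecules with both adapters.

I could shorten the first step to under about 18 hours, but I'd be accepting weaker enrichment and more clones to discard. Raising PEG to 15% at pooling lets me keep all 45 hours. It also improves enrichment more than tenfold for a transcript missing from the driver, and genes silent in the mutant are exactly what I'm after.

So I need concentrated PEG ready on Wednesday. I'll check the combined volume, and if it is 12 µl, I'll add 3 µl of 55% stock. There will be no second denaturation. After 24 more hours I'll amplify and clone, then confirm expression in both lines before ordering knockdown reagents for the best twelve.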